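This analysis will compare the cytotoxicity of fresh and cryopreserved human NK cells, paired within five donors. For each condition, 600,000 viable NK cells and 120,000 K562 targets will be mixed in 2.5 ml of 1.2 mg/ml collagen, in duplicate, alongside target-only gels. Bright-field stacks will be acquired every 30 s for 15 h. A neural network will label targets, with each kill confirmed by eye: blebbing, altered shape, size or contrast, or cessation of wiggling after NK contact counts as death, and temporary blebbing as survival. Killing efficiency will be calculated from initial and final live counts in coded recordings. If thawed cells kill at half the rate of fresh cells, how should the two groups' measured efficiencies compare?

Your gels contain 240,000 NK cells and 48,000 targets per ml, so I would first check whether a 5:1 ratio exhausts the targets and hides the difference. An NK cell moving at roughly 5 µm/min with a 15 µm contact radius sweeps about 3 nl in 15 hours. That gives roughly 0.8 encounters per target if every NK cell moves, and fewer otherwise. Serious saturation would need two or more lethal encounters per target, so neither targets nor NK killing capacity should run out.

Scoring death without a stain could also distort the result. However, you have 1,800 time points, and death usually unfolds over tens of minutes to a few hours. Most attacked targets can therefore be watched long enough to separate recovery from lasting collapse. Missing the same proportion of kills in both groups largely preserves their ratio. With true losses of 30% and 16%, you would need to falsely score about 15% of survivors as dead just to move the ratio to 0.7, which is unlikely with confirmation by eye.

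K562 cells could also multiply by up to roughly 1.5-fold during the recording, but your target-only gels measure that growth together with spontaneous death.

Thawed cells should therefore show about half the killing efficiency of fresh cells within each donor. Expressed as percentage killed, the ratio will be slightly above half, for example 16% against 30%. Expressed as a rate, using the negative logarithm of survival relative to target-only gels, it should be close to 0.5.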